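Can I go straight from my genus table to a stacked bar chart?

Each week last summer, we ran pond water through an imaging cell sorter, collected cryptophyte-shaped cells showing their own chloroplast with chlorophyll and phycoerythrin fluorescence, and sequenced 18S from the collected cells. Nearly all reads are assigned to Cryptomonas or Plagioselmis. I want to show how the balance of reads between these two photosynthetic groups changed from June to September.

Yes. Divide each genus's reads by that week's cryptophyte total and stack the proportions.

With DNA from whole water, I would ask for counts of plastid-bearing cells, since colorless cryptophytes can apparently receive those same genus names even after CRY1 and Goniomonas are discarded. Your sorter, however, selected each cell for its chloroplast before any DNA was extracted, so that source of error is absent. Caption the chart as read composition within sorted, plastid-bearing cryptophytes, with the ordinary caveat that read proportions also reflect gene copy number.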